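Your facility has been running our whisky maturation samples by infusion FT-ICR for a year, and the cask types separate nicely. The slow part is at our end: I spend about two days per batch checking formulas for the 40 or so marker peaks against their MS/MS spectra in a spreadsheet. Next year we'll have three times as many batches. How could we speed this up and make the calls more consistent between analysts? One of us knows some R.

I'd turn the spreadsheet into a fixed marker library and have an R script do the matching, so you review only exceptions. For each marker, record the formula, precursor mass, isotope ratio and three or so diagnostic fragments.

Ask us for calibrated peak lists as CSV files. Start with 1 ppm for precursors, 2 to 3 ppm for fragments and at least two fragments present, then report pass, review or fail, with a mirror plot. Favour diagnostic fragments over whole-spectrum similarity, because infusion co-isolates neighbouring peaks. The Spectra package handles the comparisons and plots.

Tune the rules on some of last year's batches and test on the rest. Have two analysts independently call one batch, turn their disagreements into written rules, and keep spot-checking a tenth of the passes.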